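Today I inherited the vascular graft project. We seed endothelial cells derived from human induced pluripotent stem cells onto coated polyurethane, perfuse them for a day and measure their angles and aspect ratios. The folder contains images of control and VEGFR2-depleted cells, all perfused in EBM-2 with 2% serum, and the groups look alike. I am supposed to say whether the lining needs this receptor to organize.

I cannot answer from one medium. HUVECs would look like this in EBM-2 too, even with VEGFR2 phosphorylated, while in M199 the knockdown hampers alignment and elongation regardless of growth supplements. Whether that carries over to our cells on polymer is unknown.

I will cross control and knockdown with both bases, matching cell batch, shear and 2% serum, and switching four hours ahead. I will also try Tie-2 depletion, since HUVECs need Tie-2 in either. Only after testing the medium-by-knockdown interaction over independent runs will I describe the receptor's role.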